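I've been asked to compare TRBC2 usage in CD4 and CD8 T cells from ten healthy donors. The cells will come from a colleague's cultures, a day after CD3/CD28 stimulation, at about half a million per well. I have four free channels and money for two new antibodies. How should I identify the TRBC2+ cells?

Whichever way I do it, I'll be splitting cells into bright and dark just when the target may be scarce. Less target means less signal, and cells near the cutoff slip into the wrong class. Stimulation can pull the receptor off the surface, so a weak TRBC2 antibody would read low, while subtracting TRBC1+ cells from the total would read high. Unequal receptor loss could even create a CD4–CD8 difference.

Subtraction is therefore out. It's a fallback for healthy, resting cells with two clean TRBC1 peaks. I'll buy conjugated JOVI.1 for TRBC1 and a TRBC2 antibody, and it matters which: SAM.2 can score fewer cells than JX1.1 when stained indirectly. I'll start with JX1.1, but labs don't all get the same results, so it needs testing here.

On unstimulated cells from several donors, gated as live CD3+TCRγδ− singlets, I want two distinct clusters and agreement within a few points between TRBC2+ and TRBC1-negative percentages. Then I'll try stimulated cells. If many lack both signals, I'll ask for resting aliquots, because rescaling to single positives can leave bias. Every percentage will be out of all αβ cells in its subset.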